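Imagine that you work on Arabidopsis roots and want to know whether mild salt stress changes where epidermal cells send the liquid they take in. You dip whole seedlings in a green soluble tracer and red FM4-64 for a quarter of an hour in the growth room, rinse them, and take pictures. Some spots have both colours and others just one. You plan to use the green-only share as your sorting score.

Between your solution and the plasma membrane stands a wall, and it may retain each dye differently. Meanwhile, the warm cell keeps making vesicles from whatever has arrived. Your score could therefore reflect delivery, and salt might alter that too.

What you do is let the slower dye catch up. Chill the seedlings, which reversibly halts endocytosis, and keep them on ice in both dyes at once, starting with 45 minutes. Both must be present in the cold. Wash cold, verify that no internal spots have formed, and give them about 40 minutes at room temperature. Then ask what fraction of all green spots are also red, alongside warm-loaded roots chased equally long.

The stakes are large, because loading can make nearly complete overlap look like little more than half. A mismatch that disappears was probably staining or detection. If yours stays, load longer until overlap levels off, and check sensitivity. This reasoning comes from slender evidence in an alga, so establish your own timing and confirm that roots recover from chilling.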